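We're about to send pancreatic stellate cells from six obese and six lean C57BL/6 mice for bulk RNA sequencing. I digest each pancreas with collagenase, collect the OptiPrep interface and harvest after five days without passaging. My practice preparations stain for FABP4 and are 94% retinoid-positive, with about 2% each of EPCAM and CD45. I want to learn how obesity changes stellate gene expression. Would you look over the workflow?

The main thing missing is a direct test for mesothelium. These surface cells can make up around a third of a preparation with numbers like yours, because they also express Fabp4 and many seem to register as retinoid-positive. If their share differs with diet, it will look like gene regulation. How much it varies is poorly known, so check every mouse.

1. On day five, stain a spare well for GPM6A and SCA1. Score mesothelial cells and fibroblasts, respectively, as percentages of all nuclei.
2. Back this up with qPCR, using Msln and Upk1b for mesothelium and Dpt and Ly6a for fibroblasts.
3. If contamination is appreciable, sort both groups identically. Exclude F4/80, CD45 and CD31, then collect cells positive for both retinoid and SCA1. The SCA1 selection is what removes mesothelium.
4. Repeat both assays, provisionally aiming for 90% or more SCA1-positive cells and fewer than 5% GPM6A-positive cells. Check Acta2 against unsorted cultures for sorting-induced activation.
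5. Inspect Msln and Upk1b in every library before attributing differences to obesity.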